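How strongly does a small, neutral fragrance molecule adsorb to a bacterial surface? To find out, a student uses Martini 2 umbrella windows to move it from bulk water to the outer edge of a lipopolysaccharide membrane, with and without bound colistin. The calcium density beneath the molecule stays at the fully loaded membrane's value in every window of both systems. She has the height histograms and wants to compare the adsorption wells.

Remove the umbrella bias as usual. A window with restraint Uᵢ samples heights according to Pᵢ(z) ∝ exp[−(F(z) + Uᵢ(z))/RT]. Taking logarithms gives F(z) = −RT ln Pᵢ(z) − Uᵢ(z) + Cᵢ, and overlapping windows determine the constants.

Had the windows stripped calcium from the patch, the headgroups and their water might have frozen, more readily with colistin, confounding the comparison. Here calcium remains fully loaded, so that trigger is missing. Check convergence, zero both curves in bulk water, and compare the well depths using block-based uncertainties.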